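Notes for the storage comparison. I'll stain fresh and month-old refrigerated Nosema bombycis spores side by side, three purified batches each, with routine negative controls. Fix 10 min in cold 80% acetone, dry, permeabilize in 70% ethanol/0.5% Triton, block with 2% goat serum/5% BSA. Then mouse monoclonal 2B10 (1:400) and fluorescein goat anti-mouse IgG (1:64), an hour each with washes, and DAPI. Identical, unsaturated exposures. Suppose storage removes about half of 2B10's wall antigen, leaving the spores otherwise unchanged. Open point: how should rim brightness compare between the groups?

With antibody in excess, I expect a similar fraction of accessible epitopes to be occupied in both groups, so rim signal should track antigen abundance. The secondary amplifies both by about the same factor, and the exposures preserve that ratio.

Could the fixed walls bind IgG nonspecifically? That would add a constant floor. If it equalled the fresh spores' specific signal, a true halving would appear as 75% brightness. But goat serum, BSA and washing should keep it low, and background that strong would be obvious in my negative controls.

I also wonder whether tightly packed epitopes could crowd the antibodies, hiding some of the loss. That would require near-complete antibody coverage of the wall, and nothing here suggests it. Since the spores are otherwise unchanged, fixation and permeabilization should affect both groups alike.

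I therefore expect the stored spores to show the same rim pattern at roughly half the background-corrected brightness, with raw intensities somewhat above half. I'll select spores by DAPI so that dim ones aren't missed, measure their rims at the same focal level, and subtract each group's negative-control signal.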